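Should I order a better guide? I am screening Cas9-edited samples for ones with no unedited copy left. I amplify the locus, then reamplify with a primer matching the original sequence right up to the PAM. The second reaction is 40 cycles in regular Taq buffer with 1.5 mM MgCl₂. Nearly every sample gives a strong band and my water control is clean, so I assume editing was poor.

What stands out is the 1.5 mM magnesium. In that buffer Taq can prime on one-base indels and even three-base deletions, so your bands could come from fully edited samples.

Before replacing the guide, take wild type and sequenced mutants, including a one-base indel, and test two things side by side. Run an annealing gradient in your regular mix, including Tm +4 °C, at 16–30 cycles. Also supplement magnesium-free buffer to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM MgCl₂, with dNTPs fixed at 200 µM, and run 40–45 cycles, annealing near or above Tm. Labs disagree about whether temperature alone works, so check both with your primers.

Keep those magnesium steps small, because 0.1 mM can separate good discrimination from no amplification. Choose conditions where wild type appears in three repeats and the mutants never do, often at 0.8–1.0 mM. Use a dilution series to see whether about 1% wild type still shows. Then rescreen, and sequence samples that give the outer product but lose the inner one.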